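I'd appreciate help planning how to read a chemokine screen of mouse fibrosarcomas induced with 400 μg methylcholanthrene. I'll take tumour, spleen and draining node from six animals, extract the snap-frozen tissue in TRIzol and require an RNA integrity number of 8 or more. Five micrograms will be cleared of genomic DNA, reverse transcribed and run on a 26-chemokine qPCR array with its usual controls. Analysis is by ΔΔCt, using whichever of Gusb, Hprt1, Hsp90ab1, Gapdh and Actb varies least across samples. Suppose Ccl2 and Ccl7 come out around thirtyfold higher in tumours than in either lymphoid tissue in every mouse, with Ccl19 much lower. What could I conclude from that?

You could conclude that these tumours contain much more Ccl2 and Ccl7 mRNA, and much less Ccl19 mRNA, relative to their total RNA than spleen or draining node does.

Housekeeping genes can differ between tumour and lymphoid tissue, but thirtyfold is about five cycles, whereas the steadiest of five references would typically shift by only a cycle or so. With equal inputs of intact RNA, a five-cycle shift would be obvious in the raw Ct values. A normalization error would also move every chemokine in the same direction, so it could not produce both the rise in Ccl2 and Ccl7 and the fall in Ccl19. The exact fold change might be off by roughly twofold, but the pattern stands, particularly as it appears in all six mice.

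Biologically, this fits a tumour environment that favours recruitment of CCR2-bearing monocytes, while lymphoid stroma makes abundant Ccl19 to guide CCR7-bearing T cells and dendritic cells. These are whole-tissue measurements, so identifying the producing cells and testing recruitment would be the next experiments.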